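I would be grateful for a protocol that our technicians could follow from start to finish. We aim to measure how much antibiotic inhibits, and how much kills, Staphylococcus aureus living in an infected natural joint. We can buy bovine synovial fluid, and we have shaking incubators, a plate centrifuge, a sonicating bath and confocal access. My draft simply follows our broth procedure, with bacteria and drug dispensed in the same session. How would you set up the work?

Separate inoculation from dosing, and let aggregate size set the gap. S. aureus shaken in synovial fluid gathers into microscopic aggregates, which become visible clumps within hours. Infected joints can contain both, and your draft models neither. In bovine fluid, the minimum inhibitory concentration (MIC) can be about 4–30 times the broth value, and it typically rises severalfold again with a six-hour wait.

Because results vary from lab to lab, begin by checking your own isolate, drug and fluid lot. Inspect cultures every hour. Stain with SYTO 9 and measure aggregates by confocal microscopy at 2, 6 and 9 hours and after overnight growth. If there are none, just compare fluid with broth. Otherwise, proceed as follows.

1. Put 50 µl of fluid containing about 10^5 colony-forming units/ml in each well. Shake at 200 rpm and 37°C.
2. Take dosing times from your pilot. Pencil in 6 hours for 5–30 µm aggregates and, more tentatively, 9 hours for visible clumps. Clumps can arrive within 1–2 hours, in which case restart only the cultures meant to supply microscopic aggregates.
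3. At dosing, sonicate parallel wells for 5 minutes at 45 kHz, then treat with 100 µg/ml proteinase K for 30 minutes at 37°C. Confirm dispersal by Gram stain before plating, since leftover clumps lower the count.
4. Give intact cultures 50 µl of double-strength drug in the same fluid. Include broth and fluid controls dosed at inoculation, with loads matched so that cell number cannot explain a difference.
5. After 24 hours, centrifuge and read the MIC. Disperse and plate to find the concentration killing 99.9% of the load present at dosing.

Run both sizes at matched loads before drawing conclusions about a drug. Report them separately if inhibition or killing differs. If both agree, carry on with one size for that isolate and drug.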